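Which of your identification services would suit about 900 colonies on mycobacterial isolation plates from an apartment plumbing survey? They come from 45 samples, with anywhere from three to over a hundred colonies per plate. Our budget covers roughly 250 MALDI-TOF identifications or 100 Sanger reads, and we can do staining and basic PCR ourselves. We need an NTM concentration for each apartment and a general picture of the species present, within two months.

MALDI-TOF is the best fit, after you have confirmed colonies as mycobacteria yourselves. Your screening supplies the concentrations, leaving the budget for species identification.

- Count each colony type on every plate. Test all colonies on plates with ten or fewer, and 10 to 15 on the others, chosen randomly within each type. Test more where few confirm, as crowded antibiotic-free plates from stagnant taps can hold mostly other organisms that survived decontamination.
- Confirm these by acid-fast stain and a Mycobacterium genus PCR on boiled lysates. Multiply each type's count by its confirmed fraction in that sample, add them up, and divide by the litres of original water plated. Flag merged growth as a minimum estimate.
- Send about 180 to 200 confirmed isolates for MALDI-TOF, around four per sample, covering every apartment and colony type.
- Keep the remaining budget for about 20 Sanger reads of hsp65 or rpoB on unresolved isolates, as 16S separates many NTM poorly.

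Start subculturing now, because MALDI-TOF needs fresh, pure growth and slow growers can take three to four weeks. Send rapid growers first and the rest by week five, confirming turnaround and mycobacterial extraction when you book. Freeze a glycerol stock of everything you pick.

This will show the dominant species across the survey, but can miss minor ones in an individual apartment. Close relatives such as M. chimaera and M. intracellulare are usually reported together, so use some reads for ITS sequencing if that distinction matters.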